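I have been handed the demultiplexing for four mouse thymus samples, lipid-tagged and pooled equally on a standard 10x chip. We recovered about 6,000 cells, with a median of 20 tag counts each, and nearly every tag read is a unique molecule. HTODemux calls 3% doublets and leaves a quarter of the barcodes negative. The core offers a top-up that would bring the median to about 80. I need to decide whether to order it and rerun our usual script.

When would extra reads work against me? HTODemux and GMM-Demux can start labeling singlets as doublets as tag depth rises from hundreds to thousands of counts per cell. With a library in that range, I would decline the reads and move to demux_tags or deMULTIplex2.

Ours has 20 counts per cell and would finish near 80. Both figures are below the roughly 100 at which most callers perform well, so excess depth is not in play. Many barcodes probably have too few counts to be assigned at all. Since the reads are nearly all unique, the library also has more molecules to give.

The doublet figure is ordinary too. At 0.8% per 1,000 recovered cells, 6,000 cells should include about 4.8% doublets. With four equal samples, three quarters of those will carry two different tags, which makes 3.6%. Our 3% is close to that.

I will go ahead in the usual way.

1. I will order the top-up from the existing tag library.
2. I will combine the reads from both runs before counting, so that a molecule seen twice is counted once.
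3. I will keep the same cell barcodes, apply the usual centered log-ratio normalization, and run HTODemux with our normal settings.
4. I will look over the tag heatmap and the call totals, as I do for any run. I expect fewer negatives, four groups of similar size, and doublets near 3% to 4%.
5. I will remove doublets and remaining negatives, then pass the singlets on for expression quality control.

Some cells may have taken up little tag, so I won't promise to recover every negative. Still, this library is short of reads, and buying more is the sensible remedy. The script can stay as it is.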